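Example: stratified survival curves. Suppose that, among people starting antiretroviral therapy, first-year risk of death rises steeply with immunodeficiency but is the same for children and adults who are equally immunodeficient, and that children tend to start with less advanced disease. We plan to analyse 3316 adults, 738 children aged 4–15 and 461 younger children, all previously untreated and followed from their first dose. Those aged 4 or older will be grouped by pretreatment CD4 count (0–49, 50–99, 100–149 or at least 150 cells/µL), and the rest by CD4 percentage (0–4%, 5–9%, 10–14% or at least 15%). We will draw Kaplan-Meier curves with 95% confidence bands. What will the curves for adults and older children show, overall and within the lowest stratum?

Let's picture each overall curve as a weighted average of its four CD4 strata. We've assumed equal risk at equal immunodeficiency, so the adult and child curves differ through their weights, and adults have more weight in the dangerous, low-count strata.

Could switching to absolute counts at four rather than five spoil that? Young children normally have higher counts, so a four-year-old may be somewhat more immunodeficient than an adult with the same number. But much of that age effect has faded by four, and those children are just one year of a twelve-year band. Even if they made up a sixth of a stratum and carried 50% extra risk, its mortality would rise by only about 8% in relative terms. Below 50 cells/µL, everyone is profoundly immunodeficient on either scale, and the overall curves would barely notice the choice.

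We also need to allow for sparse data. Only a minority of the 738 older children will be in the lowest stratum, so a few deaths could open a visible gap by chance.

Overall, then, we expect the older children's survival curve to lie above the adults', reflecting less advanced disease at entry, although the confidence bands may overlap. Within 0–49 cells/µL, both curves should fall further than their overall counterparts, probably fastest in the early months, and track each other closely. The children's curve will have coarser steps and a wider band, with no systematic survival advantage.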